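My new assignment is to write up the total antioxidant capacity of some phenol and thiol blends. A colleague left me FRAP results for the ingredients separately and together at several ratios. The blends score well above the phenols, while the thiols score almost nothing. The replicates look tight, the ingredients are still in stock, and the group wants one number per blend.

I am tempted to claim synergy, but FRAP itself produces this pattern. A barely responsive thiol at twofold excess can lift a phenol's signal about twofold, occasionally almost fivefold. Discounting an electron or two per thiol would probably leave bias behind. Since I need totals, I will repeat everything with CUPRAC, keeping concentrations identical alone and mixed. I expect 100 × (mixture − sum)/sum to stay within about 5%, which needs checking because few compounds have been examined. Isolating the phenolic share would instead require masking the thiols with highly toxic mercury(II).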